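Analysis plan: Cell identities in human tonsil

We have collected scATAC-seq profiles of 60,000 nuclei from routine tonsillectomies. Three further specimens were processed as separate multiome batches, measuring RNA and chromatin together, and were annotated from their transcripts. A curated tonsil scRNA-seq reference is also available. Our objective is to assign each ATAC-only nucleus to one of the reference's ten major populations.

The customary first attempt would connect reference and query through the multiome peak matrix, since a paired bridge needs no common features and peaks preserve distant enhancers. Yet most peaks read zero in any given nucleus. Aggregating by gene can lower classification error, apparently because the steadier signal is worth more than the lost detail.

Our primary input will therefore be gene activity, defined as fragments in the gene body and 2 kb upstream, processed identically in bridge and query.

We will regress reference labels, coded +1 and −1, on normalized RNA by partial least squares, tuning from ten components by cross-validation. Applying this model to multiome RNA will give continuous scores. After rescaling, these become the responses for a second model fitted to multiome gene activity. Each query nucleus will receive the label with its largest rescaled prediction.

Because the advantage is not established across tissues, each batch will serve once as bridge while we predict the other two from ATAC. Using harmonized categories, we will adopt peaks only if their mean per-type misclassification rate is lower.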